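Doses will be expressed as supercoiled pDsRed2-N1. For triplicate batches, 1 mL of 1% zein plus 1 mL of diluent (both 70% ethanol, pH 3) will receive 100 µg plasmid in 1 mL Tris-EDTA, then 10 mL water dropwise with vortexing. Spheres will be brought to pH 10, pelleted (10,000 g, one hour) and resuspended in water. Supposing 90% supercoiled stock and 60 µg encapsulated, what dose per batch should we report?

Of your 100 µg, 40 µg stays outside the recovered spheres. The remaining 60 µg contains 54 µg of supercoiled plasmid, provided that encapsulation does not favour one form and little is nicked along the way.

Acid is the most credible source of damage, since it removes purines and one subsequent nick relaxes a whole plasmid. However, the Tris-EDTA partly neutralises the acid, water dilutes it, and exposure lasts only minutes at room temperature. Ethanol itself does not cut DNA, and vortexing barely shears a compact plasmid of about 4.7 kb. At pH 10 the duplex remains below its denaturation threshold, although some existing abasic sites could become nicks during the spin. Pelleting and resuspension can lose spheres but should not alter topology. Halving the dose would require about half the molecules to be cut, whereas I would roughly expect a few percent to a tenth.

Report a nominal dose of about 54 µg supercoiled pDsRed2-N1 per batch, stating that this is 60 µg encapsulated multiplied by the stock's 90%. Keep the acidic step brief, and run extracted plasmid beside the stock on a gel if you want to quote the fraction as measured.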